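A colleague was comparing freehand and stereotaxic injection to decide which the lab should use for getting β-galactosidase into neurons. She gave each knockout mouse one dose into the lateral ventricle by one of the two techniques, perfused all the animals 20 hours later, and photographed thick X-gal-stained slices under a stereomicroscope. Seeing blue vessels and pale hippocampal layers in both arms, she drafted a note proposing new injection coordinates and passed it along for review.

These slices cannot show that either technique failed, because both arms were stopped before neuronal staining would be expected. After a ventricular dose, this enzyme's activity is largely perivascular for a day, and it takes roughly 48 hours to show in hippocampal neurons. Overnight collection seems reasonable because enzyme spreads widely through the brain by then, but bulk spread comes ahead of visible accumulation in neurons. New coordinates could well produce the same pale layers.

She should rerun both arms with the original coordinates and dose, and perfuse at 48 hours. Any spare mice belong at 72 to 96 hours. That extra group is worthwhile because the onset is only roughly known, and neither the peak nor the duration is established.

She should then compare the techniques on neuronal staining alone, using enough magnification to distinguish the CA3 cell layer from nearby vessels. Wild-type slices will show the pattern to look for, and uninjected knockouts will set the background. If blue product is still confined to vessels at two days, she should examine the later brains before revising the procedure.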